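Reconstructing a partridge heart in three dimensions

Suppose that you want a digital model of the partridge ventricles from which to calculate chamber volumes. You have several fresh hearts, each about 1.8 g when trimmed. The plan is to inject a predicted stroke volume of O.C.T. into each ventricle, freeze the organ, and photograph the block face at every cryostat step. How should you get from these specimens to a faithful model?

A model built straight from that plan could show a split right ventricle as though it were anatomy. Bird hearts holding a whole stroke volume of O.C.T. can rupture there at freezing, and aligning the photographs will not restore the chamber's shape.

Start with half as much: 0.0875 × M^1.05 mL per ventricle for a heart of M grams, or about 0.16 mL here. That fill is unconfirmed in partridges, so examine the right wall of a few spares before freezing and after sectioning, and try less if it tears. Build the model from a heart with unbroken walls and open cavities.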